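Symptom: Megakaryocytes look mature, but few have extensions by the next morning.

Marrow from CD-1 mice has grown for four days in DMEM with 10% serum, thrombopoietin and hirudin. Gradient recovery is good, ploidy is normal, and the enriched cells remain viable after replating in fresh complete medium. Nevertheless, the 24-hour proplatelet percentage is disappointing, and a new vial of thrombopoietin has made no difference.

**Likely cause:** Serum is still present during the assay. It supports maturation, but removing it afterward appears to keep cells in G1, when nearly all proplatelets form.

**Remedy:** Grow the next batch as before. Following the gradient, rinse gently without serum and plate at once in prewarmed serum-free DMEM. This works even if you omit hirudin. Acquire hourly images for 24 hours, then express proplatelet-bearing cells as a percentage of all megakaryocytes.

**Verification:** Success varies between laboratories. Compare both media in three or more independent preparations at a fixed thrombopoietin concentration, using viability and absolute counts to rule out selective loss of round cells. Look for brighter cyclin D1 at three hours and more cells with clustered centrosomes, stained for pericentrin, at four. Ki67 need not fall. Expect smaller, more abundant proplatelet tips.

**If serum is essential:** Test 50 nM palbociclib, a CDK4/6 inhibitor, beside a vehicle control. It is not known to add anything in starved cultures.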